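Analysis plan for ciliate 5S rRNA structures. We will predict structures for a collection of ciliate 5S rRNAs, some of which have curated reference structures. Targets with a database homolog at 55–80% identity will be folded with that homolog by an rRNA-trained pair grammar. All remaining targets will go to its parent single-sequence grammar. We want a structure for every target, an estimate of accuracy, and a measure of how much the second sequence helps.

Rationale. A pair grammar trained on rRNA calls too many base pairs when a 5S rRNA is aligned to itself, which lowers positive predictive value (PPV) while leaving sensitivity about level. Under our routing rule, the pair grammar receives only partners at 55–80% identity and never sees an identical one. The standard analysis therefore applies as planned.

1. Training. We will train both grammars on the same ribosomal RNA structures, keeping the evaluation targets out of that set. Parameters will then stay fixed.

2. Assignment. We will route each target as described and record the grammar used. For paired targets, we will also record the homolog and its percent identity.

3. Prediction. We will take the most probable parse for every input. From each pairwise result, we will extract only the base pairs belonging to the target.

4. Baseline. Paired targets that have a reference structure will also be folded alone, so that the benefit of the homolog is measured on the same molecules.

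5. Scoring. For each target with a curated structure, we will count reference pairs, predicted pairs and correct pairs, meaning those present in both. After pooling counts across targets, we will calculate sensitivity as correct divided by reference, and PPV as correct divided by predicted. Partners will not be scored.

6. Uncertainty. We will resample targets with replacement and recalculate the pooled measures to obtain bootstrap intervals, keeping each target's pairwise and baseline predictions together.

7. Reporting. Sensitivity and PPV will appear in separate columns for each route. For the paired targets, we will also give the change from baseline, which we expect to be a gain of around 20 percentage points in each measure.

The final collection will contain the pairwise structure for every target with a qualifying homolog and the single-sequence structure for all the others.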